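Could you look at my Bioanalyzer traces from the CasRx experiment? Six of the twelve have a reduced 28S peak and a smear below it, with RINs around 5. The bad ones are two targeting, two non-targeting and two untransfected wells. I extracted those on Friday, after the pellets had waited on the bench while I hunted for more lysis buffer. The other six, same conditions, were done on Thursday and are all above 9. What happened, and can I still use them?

The Friday samples almost certainly degraded while the pellets waited, as stressed and dying cells exposed their RNA to endogenous RNases. CasRx collateral cleavage can also damage 28S rRNA, but it wouldn't affect untransfected wells or spare Thursday's targeting samples.

If the replacement lysis buffer was old or lacked a required reducing agent, that could have contributed. To check, split a fresh pellet, lyse half immediately in each buffer, and compare traces. If both look good, the wait is your explanation.

Whether you can use them depends on the readout:

1. For RT-qPCR, they are probably fine. Use random hexamers, amplicons of 70 to 120 bp and two stable reference genes, and compare each targeting sample with controls from the same day.

2. For RNA-seq, I would repeat those six, ideally as a fresh set with all three conditions. The wait may have changed expression as well as integrity, and Thursday's two replicates per condition are thin alone.

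3. If you can't repeat them, check DV200, the percentage of RNA longer than 200 nucleotides. Above about 50%, an rRNA depletion library should work. Prepare all twelve with the same kit, adjust fragmentation for the degraded samples, and avoid poly(A) selection, which would give strong 3′ bias. Your conditions are balanced across days, so include extraction day in the model and check that the main effects hold in Thursday's samples alone.

4. For assessing collateral cleavage, use only Thursday's samples, since Friday's degradation would mask it.

Next time, have the complete lysis buffer ready before the plate leaves the incubator. Aspirate the medium and lyse directly in the well, typically with 350 µL of RLT containing 1% beta-mercaptoethanol, or 1 mL of TRIzol, per well of a six-well plate. Lysates keep for months at −80 °C, so that is the safe place to pause. If you are ever caught with pellets and no buffer, snap-freeze them and add the buffer before they thaw.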